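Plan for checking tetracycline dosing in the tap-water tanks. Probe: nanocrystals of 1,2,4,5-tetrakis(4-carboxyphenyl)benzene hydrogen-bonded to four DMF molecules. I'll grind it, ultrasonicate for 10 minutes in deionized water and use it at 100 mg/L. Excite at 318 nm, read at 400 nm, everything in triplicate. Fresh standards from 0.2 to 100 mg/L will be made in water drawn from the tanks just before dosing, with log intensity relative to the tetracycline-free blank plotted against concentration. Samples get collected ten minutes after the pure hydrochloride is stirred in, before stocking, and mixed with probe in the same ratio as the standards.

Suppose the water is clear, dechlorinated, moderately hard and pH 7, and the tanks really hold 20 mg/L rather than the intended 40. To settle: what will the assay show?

The main question is whether tank water makes the samples behave differently from the standards. Calcium and magnesium at roughly millimolar levels exceed the drug, about 40 µM at 20 mg/L, and will complex some of it and shift its spectrum. However, the standards contain the same ions, and complexation is fast. The hydrochloride adds too little acid to overcome typical bicarbonate buffering, so equal doses should give equal speciation.

The probe may also change, since neutral, bicarbonate-containing water can deprotonate its carboxyl groups, release DMF and dissolve some crystals. That would defeat the assay only if emission disappeared or stopped responding to tetracycline. The dissolved aromatic linker should still fluoresce, and tetracycline absorbs appreciably at 318 nm, so it will dim the signal through the inner filter effect even without binding. The matched blank and standards account for this, given similar times between mixing and reading.

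Drug loss before sampling would have to approach half to confuse 40 with 20 mg/L. Ten minutes in dechlorinated, unstocked water at pH 7 allows little degradation or adsorption, and the hydrochloride dissolves readily at this dose.

The assay should therefore read about 20 mg/L and reveal the underdose. Samples will be dimmer than the blank, match the 20 mg/L standard and be clearly brighter than the 40 mg/L standard. Any curvature in the log plot can be handled by interpolating between neighbouring standards, and no dilution correction is needed if those are labelled by their concentration before probe addition.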